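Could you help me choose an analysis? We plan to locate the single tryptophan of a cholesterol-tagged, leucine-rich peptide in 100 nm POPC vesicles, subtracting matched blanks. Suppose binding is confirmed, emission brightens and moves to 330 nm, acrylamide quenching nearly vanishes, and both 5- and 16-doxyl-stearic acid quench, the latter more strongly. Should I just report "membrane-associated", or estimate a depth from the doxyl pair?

Vesicle scattering is the usual concern, but your blanks account for that background. What needs thought is that you would be taking a flexible probe's nominal position as a ruler mark. That fails when the signal comes mainly from the probe's excursions elsewhere. A tryptophan on the membrane surface can be quenched by 16-doxyl alone, probably because the label bends up to meet it, and so be placed 1–2 nm too deep.

That mistake requires a residue that is actually in contact with water. Yours would be shielded from acrylamide, brighter and blue-shifted, all of which indicate burial without relying on either label's position. It would also respond to both probes, as buried residues usually do.

So take your second option. Compare the two probes at matched membrane concentrations, apply the conventional depth analysis, and report the tryptophan as inserted at the estimated depth.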